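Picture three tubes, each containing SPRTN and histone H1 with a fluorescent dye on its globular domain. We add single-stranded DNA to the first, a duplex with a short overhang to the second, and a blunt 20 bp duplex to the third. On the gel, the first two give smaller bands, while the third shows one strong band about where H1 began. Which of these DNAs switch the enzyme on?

You want to say the first two, but all three can. Ask where the dye goes after a cut. With a short blunt duplex, SPRTN mostly takes about 2 kDa off the C-terminal tail. Nine tenths of the histone remains, dye included, and hardly moves. The piece that would tell you the answer is dark.

So move the dye to a cysteine at the very tip of that tail. Now each clip dims the parent band and creates a small fluorescent peptide. You must then take care to see that peptide. Clear away free dye, which could mask it. Use Tris-Tricine, stop before the front runs off, and scan from top to bottom before staining.

Follow the reaction for two hours. If the peptide builds up beyond what you get without DNA or without enzyme, you have activation. Purified duplex and a catalytically dead enzyme help rule out stray single strands and other proteases.

Remember that this is test-tube behavior of duplexes around 20 bp. For another length, topology or salt concentration, run the assay again.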